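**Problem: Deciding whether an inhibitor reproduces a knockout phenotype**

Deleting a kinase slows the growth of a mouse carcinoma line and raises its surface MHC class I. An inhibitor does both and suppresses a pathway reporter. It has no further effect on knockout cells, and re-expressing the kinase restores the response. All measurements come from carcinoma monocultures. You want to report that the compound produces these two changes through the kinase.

**Solution:** Report that conclusion, with effect sizes and confidence intervals from independent cultures.

These controls can mislead when an animal is dosed, because the drug also reaches leukocytes and their precursors. It may then match a knockout's growth effect while lowering infiltration and working without T or B cells. Evidence for that reversal is limited and mixed, so check for it in any later mouse work. Your cultures contain only carcinoma cells, and your claim concerns those cells alone. The reporter, knockout and rescue controls support it.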